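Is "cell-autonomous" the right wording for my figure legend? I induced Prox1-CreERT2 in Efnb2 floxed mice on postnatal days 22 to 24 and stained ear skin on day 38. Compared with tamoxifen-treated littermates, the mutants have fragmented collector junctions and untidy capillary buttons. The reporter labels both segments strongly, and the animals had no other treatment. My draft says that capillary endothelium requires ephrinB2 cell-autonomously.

For now, write that pan-lymphatic deletion disrupts junctions in both segments. Your capillaries lost the gene and also lost healthy collectors to drain into. The latter alone can disorganize buttons in two weeks in otherwise unchallenged mice.

To separate the explanations, repeat the schedule with Pdgfb-CreERT2 and confirm with a reporter that it hits collectors while missing capillaries. Recognize the segments by valves and blind ends, since mutant collectors may express LYVE1. Measure button length, spacing and orientation per mouse against capillaries from treated control littermates. Unlabeled capillaries in mutants cannot supply that baseline.

If spared capillaries stay normal despite equally severe collector damage, the indirect route becomes less likely. If they deteriorate, check that collector damage precedes the change and that tracer drains poorly. Those checks matter because the existing support is juvenile ear imaging without flow measurements.

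A local requirement could still coexist with an indirect effect. You can claim it if buttons fail after sparse or capillary-restricted deletion while the collectors remain healthy.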